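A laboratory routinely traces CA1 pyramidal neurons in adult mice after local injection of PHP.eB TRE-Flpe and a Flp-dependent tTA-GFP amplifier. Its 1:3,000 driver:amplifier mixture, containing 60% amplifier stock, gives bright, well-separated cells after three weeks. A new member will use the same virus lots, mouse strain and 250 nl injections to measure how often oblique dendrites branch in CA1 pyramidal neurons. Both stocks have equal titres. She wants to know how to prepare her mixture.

Start from how a cell becomes bright. It must receive both vectors, and leaky Flpe must then recombine an amplifier to start feedback. In a simple model, with d driver genomes and a amplifier genomes in a cell, the probability of switching on is 1 − exp(−k × d × a). Here k absorbs time, promoter activity and leakiness.

Two consequences follow. Diluting everything reduces both d and a, so labelling falls disproportionately, which is why the amplifier stays concentrated. Also, k and genome uptake vary between cell types, so changing the target requires titrating the driver again. Purkinje cells, for example, appear to need about 1:30, some 30–300 times more driver than hippocampus.

Her target, however, is the same CA1 population, reached with the same lots and procedure. None of the terms has changed, so the established recipe applies without a new titration.

She should combine 3 µl of amplifier, 1 µl of 1,000-fold-diluted driver and 1 µl of diluent, giving (1 ÷ 1,000) ÷ 3 = 1:3,000. She can then inject as usual and trace after three weeks.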